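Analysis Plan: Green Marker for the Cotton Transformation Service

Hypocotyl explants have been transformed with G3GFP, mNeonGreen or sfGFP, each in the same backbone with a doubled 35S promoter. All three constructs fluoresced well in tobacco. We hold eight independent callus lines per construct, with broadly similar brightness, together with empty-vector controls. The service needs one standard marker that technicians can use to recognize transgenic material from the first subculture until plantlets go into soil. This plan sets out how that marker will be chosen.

Primary endpoint. The decision will rest on brightness after differentiation. Equal signals in callus do not make variants interchangeable, since G3GFP tends to pale in somatic embryos while sfGFP stays strong. We will therefore use sfGFP as the reference and treat mNeonGreen as untested. Tobacco results will count only as construct checks.

Sampling. Every line will be imaged as callus, as embryos about four months after transformation, and as regenerated roots and young leaves. Embryos will be matched by developmental stage. Illumination, exposure and gain will remain fixed, and the independent line will be the unit of replication.

Calculation. For each stage, we will average over lines and compute:

R = (candidate signal − empty-vector signal) / (sfGFP signal − empty-vector signal)

Background will come from the matching tissue. Individual lines will also be plotted.

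Interpretation. A fall in R after differentiation that is shared across lines will point to the protein variant. We will not attribute it to general promoter inactivity, because doubled 35S can be strongly active in somatic embryos, despite low 35S activity in early zygotic embryos. If the reference fades too, we will investigate the promoter and tissue.

Dim samples. PCR and western blotting with a suitable antibody will precede any classification as untransformed or silenced. Old leaves will be excluded from ranking because their fluorescence can understate their protein content.

Decision. We will adopt sfGFP if it performs as expected, unless a candidate is at least as easy to see throughout regeneration. Final approval will require fluorescence to segregate with the transgene in the next generation.

Limits. Existing rankings are qualitative and rest on one cultivar, and the cause of fading is unknown. Because insertion effects cannot be excluded, we will report the direction of differences without claiming fold advantages. Use in another species will require retesting.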